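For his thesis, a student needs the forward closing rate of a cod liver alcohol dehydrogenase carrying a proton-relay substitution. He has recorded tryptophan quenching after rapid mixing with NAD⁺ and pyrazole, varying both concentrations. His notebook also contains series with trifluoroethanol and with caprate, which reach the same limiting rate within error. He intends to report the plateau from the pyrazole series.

What the plateau means follows from the events behind it. Open enzyme E binds cofactor A, becomes closed enzyme F, and is captured by ligand L:

E + A ⇌ EA ⇌ FA ⇌ FAL ⇌ FAX + H⁺

Raising the concentrations shortens only the binding steps. Ignoring reverse reactions, the mean time to reach the final complex at saturation is therefore:

τ = 1/k_close + 1/k_after

Here k_after describes whatever follows ligand binding. Trouble arises when a damaged relay slows that step enough for the second term to matter. The plateau then understates closure, and extra ligand cannot help.

However, the second term belongs to the ligand. Pyrazole deprotonates and forms an adduct, trifluoroethanol only deprotonates, and caprate needs to do neither. If those reactions were limiting, the three plateaus should differ. His coincide, so the shared term dominates and k_lim ≈ k_close. His pyrazole assay is adequate, and he can proceed as intended.

1. He fits each trace to F(t) = F_end + ΔF·exp(−k_obs·t) and inspects the residuals.

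2. He fits the resulting rates to k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]), where K_A and K_L are half-saturation constants and K_ia is the apparent cofactor dissociation constant.

3. He removes the K_ia term if the data do not define it. If pyrazole concentration makes no difference over his range, the expression reduces to k_obs = k_lim[A]/(K_A + [A]).

4. He reports k_lim as the estimated closing rate, with its uncertainty, pH and temperature, and lists the other two plateaus in support.

This reading carries the ordinary assumption that the ligands bind after the enzyme closes. His question calls for no further trapping experiments.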